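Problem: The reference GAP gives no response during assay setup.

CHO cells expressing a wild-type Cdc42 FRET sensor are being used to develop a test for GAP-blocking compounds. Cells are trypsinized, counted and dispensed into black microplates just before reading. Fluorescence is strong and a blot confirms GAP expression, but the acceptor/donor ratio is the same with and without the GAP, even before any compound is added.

Possible cause: Harvesting may already have switched the sensor off. Trypsinization drops overexpressed TC10 sensor from near maximum to baseline in HEK293T cells. Other sensors and lines may behave differently, so test yours.

Check: Prepare attached and trypsinized cells expressing the wild-type, active mutant or inactive mutant sensor. Subtract sensor-free blanks and calculate the acceptor/donor ratio, R. Within each preparation, score the wild type as (R − R_inactive)/(R_active − R_inactive). A fall from near one to near zero implicates the harvest.

Remedy: If the check confirms this, grow, transfect, treat and read the cells in the same coated, clear-bottom wells, sampling several positions from below. For a fixed endpoint, try 3.7% formaldehyde for 15 minutes, wash with PBS, and verify the range against live monolayers. Require a clear decrease with the reference GAP before testing compounds. More uniform harvesting will not restore the signal, and cooling cannot be assumed to protect it.

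Related assays: Use the low signal of detached cells when measuring GEFs, which raise the ratio.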